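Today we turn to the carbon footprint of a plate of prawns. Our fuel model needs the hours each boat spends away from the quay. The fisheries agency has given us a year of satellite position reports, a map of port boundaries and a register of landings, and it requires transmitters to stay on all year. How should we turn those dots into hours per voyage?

Reconstruct port visits from the silences as well as the dots. Transmitters go quiet whatever the regulations say, and around one voyage in eight may lack a port position at one end. Boundary crossings alone would have moored boats burning fuel, and labelling those voyages doubtful corrects nothing.

Take each silence and subtract the steaming time into port and back out. If the boat was approaching, reappears leaving, and had time to stop by that port's locally tuned standard, declare a visit. Check the landings register. Then end and restart the clock at the quay, using distance divided by speed.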